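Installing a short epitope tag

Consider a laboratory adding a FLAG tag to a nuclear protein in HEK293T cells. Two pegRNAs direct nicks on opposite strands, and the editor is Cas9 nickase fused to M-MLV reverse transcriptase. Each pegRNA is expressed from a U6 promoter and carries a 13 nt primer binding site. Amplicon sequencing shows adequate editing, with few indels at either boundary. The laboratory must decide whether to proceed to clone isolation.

Short binding sites threaten accuracy when LINE-1 ORF2p copies a polyadenylated template. That enzyme apparently primes on the tail, spoiling the first-strand junction, and sites near 30 nt can help. Here the polymerase is M-MLV reverse transcriptase, and U6 transcripts have no poly(A) tail, so that reason for lengthening does not apply.

A 13 nt site is an ordinary prime editing choice, and the sequencing supports keeping it. The laboratory should isolate clones, sequence across the whole tag, and exclude any with indels or scaffold-derived bases, as it normally would.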